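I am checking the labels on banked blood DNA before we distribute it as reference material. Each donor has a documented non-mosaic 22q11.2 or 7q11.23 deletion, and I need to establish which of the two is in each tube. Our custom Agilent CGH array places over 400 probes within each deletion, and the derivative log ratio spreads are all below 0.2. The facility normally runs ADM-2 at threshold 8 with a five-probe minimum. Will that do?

Yes, keep the facility's settings. A strict threshold causes trouble when the variants you need cover just two to five probes. Since the ADM-2 score rises with the square root of probe number as well as with amplitude, those short events can fall below the line while extended, weak artifacts stay above it. Such searches need lenient calling followed by a check on individual probe heights.

Your deletions each cover more than 400 probes at an expected log2 ratio near −1. They will score far beyond 8, and dropping to 6 or allowing two-probe calls would only add intervals irrelevant to the labels.

Run the batch with centralization and GC correction as usual. For each tube, look at both loci and check that one carries a deletion of the documented extent, with a mean near −1, while the other sits near zero. Compare that assignment with the donor record. If they disagree, or neither locus is deleted, trace the tube's history and test a fresh aliquot before releasing it.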